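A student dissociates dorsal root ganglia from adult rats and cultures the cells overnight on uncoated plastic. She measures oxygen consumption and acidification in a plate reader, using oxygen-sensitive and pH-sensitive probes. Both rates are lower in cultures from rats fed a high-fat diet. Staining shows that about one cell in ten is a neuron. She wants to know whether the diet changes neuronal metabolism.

**What would a quick interpretation get wrong?**

It would assign much of the acidification to the numerous, supposedly glycolytic glia and demand purification. Yet non-neuronal cells can contribute minimally to both rates, probably because the neurons are far larger. Purifying risks losing the largest neurons.

**How can she find out whose signal it is?**

Shortly after plating, she should rinse sister wells repeatedly with medium. Most neurons detach, while other cells stick. Next day, she reads rinsed and mixed wells together, at baseline and under stimulation. NeuN and DAPI counts must confirm that few neurons but plenty of other cells remain. For each background-corrected readout, the non-neuronal share is (rinsed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in rinsed wells).

**When can she skip purification?**

She can skip it if that share is too small to explain the diet effect. Otherwise, she enriches neurons or reports mixed-culture rates. Supporting evidence is limited, so she should check both diets. Comparing rates per nucleus also requires similar neuronal proportions.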